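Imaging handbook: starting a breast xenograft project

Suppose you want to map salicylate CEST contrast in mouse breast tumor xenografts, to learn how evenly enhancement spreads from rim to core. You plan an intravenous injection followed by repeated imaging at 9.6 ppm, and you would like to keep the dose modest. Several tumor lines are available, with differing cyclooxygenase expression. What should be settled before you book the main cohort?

1. Compare three equimolar formulations in your own tumor model: aspirin DL-lysine, sodium salicylate, and salicylate plus DL-lysine. Plain salicylate looks like the automatic choice because aspirin is invisible until deacetylated. Yet in healthy male mouse kidneys at 11.7 T, 100 µL of 300 mM aspirin DL-lysine yields about threefold the contrast and peaks no later. Whether tumors share this advantage is an open question.

2. Keep the salicylate plus lysine group even when scanner time is short. Aspirin may reach tissue more easily through weaker albumin binding, but lysine might instead be responsible for the extra signal. This group shows whether adding lysine is enough.

3. Run the comparison at the dose intended for the main cohort. Aspirin's contrast in breast xenografts depends on dose, and halving it costs roughly three quarters of the contrast. The full kidney dose is high, about 240 mg/kg of aspirin, with uncertain tolerability, so check the animals for toxic effects.

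4. Image a few mice per group for at least 60 minutes after injection, so that a slow rise is not missed. Start with alternating ±9.6 ppm images and 3 seconds of 6 µT saturation, including baseline pairs and an unsaturated reference, S0.

5. Calculate [S(−9.6) − S(+9.6)]/S0 and subtract the baseline to remove the tissue's own asymmetry. Smooth over about 20 images to reduce noise, accepting that short delays may disappear.

6. Leave cyclooxygenase status out of the choice, because tumors with high and low expression reach similar contrast.

7. Choose from the resulting curves. If aspirin DL-lysine exceeds both salicylate preparations, adopt it. If adding lysine to salicylate closes the gap, credit the formulation and take either lysine preparation. If plain sodium salicylate does at least as well as the others, run the cohort with that.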